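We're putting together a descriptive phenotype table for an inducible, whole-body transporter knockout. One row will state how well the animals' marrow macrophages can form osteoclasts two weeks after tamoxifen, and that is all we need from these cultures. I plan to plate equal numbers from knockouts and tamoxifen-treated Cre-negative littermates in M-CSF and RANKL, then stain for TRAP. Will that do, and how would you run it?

Counts from such cultures combine everything the cells bring from the mouse with their subsequent response to RANKL. This becomes a problem when someone uses them to claim that a gene acts within the differentiating cells. Your row asks only how well cells from these animals form osteoclasts, which is exactly what the assay measures. Your design will do.

Harvest both groups at the two-week point and handle them side by side. Expand the macrophages on non-treated dishes in complete alpha-MEM with 30 ng/mL M-CSF. Transfer 2,000 cells to each well of a 96-well plate, maintain the M-CSF, and add 50 ng/mL RANKL, omitting it from a few background wells for each mouse. Change the medium every three days.

After 10–14 days, stain and count the TRAP-positive multinucleated cells. Average the replicate wells so that each mouse contributes one value, and compare the knockouts with their treated littermates. Enter the result in your table as the marrow's osteoclast-forming capacity two weeks after tamoxifen.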